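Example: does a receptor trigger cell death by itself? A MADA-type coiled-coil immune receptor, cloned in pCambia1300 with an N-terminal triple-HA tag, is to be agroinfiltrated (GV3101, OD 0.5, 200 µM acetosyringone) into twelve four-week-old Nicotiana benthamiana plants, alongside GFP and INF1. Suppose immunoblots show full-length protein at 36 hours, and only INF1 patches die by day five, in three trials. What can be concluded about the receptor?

MADA-type receptors kill cells using their extreme N terminus. On activation, the receptor assembles into a resistosome, and the first helix of each subunit, which contains the MADA motif, swings out and inserts into the plasma membrane to form a calcium-permeable channel. Adding a tag in front of this helix commonly blocks killing, even though the protein still accumulates and may still assemble.

The triple-HA tag puts roughly thirty extra residues at exactly that position. A surviving patch is therefore the expected result whether the native receptor is autoactive or stays switched off until it receives a signal.

The controls cannot separate these possibilities. INF1 shows that infiltration worked and that the leaves can mount cell death, while GFP shows that the procedure alone does not kill them. The immunoblot establishes that full-length protein was made, but says nothing about whether its N terminus can function. Twelve plants and three trials make the observation reproducible, but all use the same potentially disabled construct.

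The supported conclusion is only that the N-terminally tagged protein does not cause visible death under these conditions. Whether the receptor itself triggers death remains unanswered.

To find out, repeat the infiltration with the untagged receptor, alongside a C-terminally tagged version for checking accumulation. Include an activating mutation, such as D to V in the MHD motif, in both untagged and N-terminally tagged forms. If the untagged wild type kills, the receptor is autoactive when overexpressed in this host and the tag concealed it. If only the untagged mutant kills, the receptor is capable of causing death but needs activation, and the N-terminal tag blocks that function.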